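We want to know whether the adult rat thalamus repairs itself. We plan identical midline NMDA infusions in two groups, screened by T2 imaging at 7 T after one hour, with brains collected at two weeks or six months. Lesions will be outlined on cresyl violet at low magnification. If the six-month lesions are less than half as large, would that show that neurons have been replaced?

**Best answer:** Your comparison assumes that the marker means the same thing at both ages of the injury. When part of its contrast comes from a reaction that subsides, an unchanged injury can seem to shrink.

Cresyl violet stains glia too. Even without repair, its lesion estimates can drop by more than half over those months, probably because gliosis recedes, while estimates from the neuronal marker NeuN change little. You could be reporting a fading scar as new neurons. Overall, low-power tracing may capture only about half the neuronal loss.

Keep the one-hour scan for rejecting failures, with a cutoff checked against histology and vehicle controls. Successful infusions can be conspicuous by then, but the bright volume is around five times the final lesion, so it can't be your starting size.

Measure both groups with NeuN, including gliosis within the neuron-free outline. Labs have had mixed results, so check cresyl violet on adjacent sections. Compare spared volume with age-matched shams as well, since tissue collapse could shrink a lesion on either stain.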